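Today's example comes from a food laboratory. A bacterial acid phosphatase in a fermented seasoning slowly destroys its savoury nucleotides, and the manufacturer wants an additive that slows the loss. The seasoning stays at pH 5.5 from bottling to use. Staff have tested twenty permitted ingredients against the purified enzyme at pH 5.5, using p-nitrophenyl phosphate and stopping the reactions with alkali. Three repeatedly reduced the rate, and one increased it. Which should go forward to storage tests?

Take the three inhibitors forward. Before rejecting the others, ask when an acidic screen can mislead. It does so when you want inhibitors under other conditions, because a compound that does nothing, or even stimulates, near the activity optimum may inhibit at pH 8. Evidence for outright reversal is narrow, but it is reason enough to try both conditions in a general search for ligands.

Now look at where this additive must work. The seasoning remains at pH 5.5, and that is where the staff measured. An ingredient that inhibited only in alkaline buffer would protect nothing in these bottles, so a second screen there could not change the choice.

Analyse the readings in the ordinary way. Subtract the enzyme-free blanks, divide each rate by the vehicle rate, and check that the reductions exceed the scatter among controls. Run dose series on the three hits at pH 5.5, and set aside the rest, including the stimulator. Since the assay substrate is artificial, let the storage tests establish whether the savoury nucleotides themselves last longer.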